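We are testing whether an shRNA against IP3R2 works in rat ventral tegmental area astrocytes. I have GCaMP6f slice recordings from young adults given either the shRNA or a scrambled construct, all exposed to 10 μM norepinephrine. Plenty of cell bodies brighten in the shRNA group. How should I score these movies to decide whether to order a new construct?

Most people would first tally the cells that light up. However, even complete IP3R2 deletion can leave most somata responsive in this region in mice, with large oscillations replaced by a steady elevation roughly two thirds lower.

Establish that your scrambled controls respond reliably, since normal mouse results range from almost universal activation to none for unexplained reasons. Then measure (F − F0)/F0 against pre-drug fluorescence and compare peak, area and waveform during the first response minute. The mouse evidence is slim and may not transfer to rats, so check IP3R2 protein before replacing anything.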